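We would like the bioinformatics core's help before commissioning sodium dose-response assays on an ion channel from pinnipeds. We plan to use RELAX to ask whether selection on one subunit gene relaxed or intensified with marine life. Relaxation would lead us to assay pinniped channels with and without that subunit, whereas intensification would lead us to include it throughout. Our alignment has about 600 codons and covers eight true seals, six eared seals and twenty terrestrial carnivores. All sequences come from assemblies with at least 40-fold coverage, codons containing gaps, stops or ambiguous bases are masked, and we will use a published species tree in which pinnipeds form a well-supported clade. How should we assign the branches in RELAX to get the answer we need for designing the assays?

My first thought is to label all pinniped branches as test and the terrestrial carnivores as reference. The clade is well supported, 40-fold coverage makes widespread sequencing error unlikely, and 600 codons should reveal a strong shift.

But true seals and eared seals have long separate histories, and sharing the sea needn't mean sharing a use for this subunit. RELAX fits one intensity parameter, K, to the whole test set. If one family conserved the gene while the other let it decay, I could get either no signal or a significant result that prescribes the wrong assay for one family. Monophyly doesn't exclude that.

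Would the alignment warn me? Not necessarily, because masking stops and gaps removes the clearest evidence of gene loss. A pseudogene could look like an intact gene with a few missing codons. I don't know that either family has lost it, but nothing stated rules that out.

Splitting costs power, particularly with six closely related eared seals. Still, the assays will use channels from particular species, so I would accept wider uncertainty to get an estimate that applies to them.

I would therefore run two tests, one with true seals and one with eared seals as the test set, each including its family's stem. Both would use the terrestrial branches as reference, leaving the other family and the shared pinniped stem unassigned. My one precaution is to inspect the unmasked sequences for premature stops and frameshifts, confirming any in the raw reads.

I would assay with and without the subunit wherever a family shows relaxation or an inconclusive result, include it throughout where it is intact and under intensified selection, and treat its absence as native where the gene is broken. I'm fairly confident in this assignment, though I can't predict whether the families will differ.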